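Injecting an antibiotic is meant to tell us what the drug does to a rat when its gut bacteria are spared. But vancomycin, injected repeatedly into the abdomen, lowers bacteria-related metabolites much as swallowing it does, possibly because some travels through bile. Subtract the injected group, and you may underestimate the bacteria's role.

Now take a test of whether a protein bursts red blood cells. Buffer supplies the zero, yet washed cells can burst in buffer alone, while added protein probably shields them. Subtract the buffer, and weak activity disappears. The mechanisms differ, but each control produces some of the outcome that we came to measure.

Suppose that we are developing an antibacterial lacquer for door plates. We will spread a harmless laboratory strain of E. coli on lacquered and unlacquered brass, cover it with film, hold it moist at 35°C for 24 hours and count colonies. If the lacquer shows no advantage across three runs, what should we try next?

Notice that our only comparator might be a treatment in its own right. If so, it uses up the range in which a benefit could show. Brass stands where the injection and the buffer stood, and it contains copper, which kills bacteria. We might abandon a good lacquer because both surfaces leave almost nothing to count.

Antiviral testing has the same trap. Even bare stainless-steel filter can remove four to five logs of coronavirus OC43 in a wet day, hiding active coatings. There the remedy is a time-matched plastic control, followed by a three-hour drying test in which the steel is inactive.

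Borrow the control directly. Inoculate at least three sterile plastic dishes, matching film, time and recovery, and take a starting count. Plastic tells you how the bacteria fare unaided, and the shortfall on bare brass measures the metal's contribution. Don't assume that drying will transfer, because copper alloys also kill when dry. Try shorter exposures, looking for one where brass stays near plastic. If none is usable, put the lacquer on plastic and compare it with that plastic uncoated.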